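Centrifuging a brain homogenate is meant to clear insoluble material so that soluble amyloid aggregates can be measured. Yet a mouse model with loose plaques can rank highest after a moderate spin and lowest after a very hard one, probably because only the latter removes dispersed plaque fragments.

More generally, the setting of a separation decides which part of the target reaches the experiment.

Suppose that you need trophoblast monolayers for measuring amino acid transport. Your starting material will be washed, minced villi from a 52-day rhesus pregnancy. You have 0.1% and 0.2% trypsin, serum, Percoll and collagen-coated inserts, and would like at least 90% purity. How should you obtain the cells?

Here too, an adjustable step divides the target between a kept and a rejected fraction.

| Role | Brain | Villi |
|---|---|---|
| Setting | Spin force | Cumulative digestion |
| Basis of sorting | Sedimentation | Ease of release |
| Rejected fraction | Pellet | Remaining tissue |

The directions differ, because more spinning removes target from the liquid, while more digestion adds it. A brief digestion would give a small, atypical population whose transport might be taken for that of trophoblasts generally.

The analogy cannot identify the best fraction. In this tissue it is rounds 4–8, which are much richer and purer than the first three, with little stroma after gradient separation and plating.

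At 37 °C, digest without agitation for 10 minutes in 0.1% trypsin and 10 in 0.2%. Then agitate through six 30-minute rounds in 0.2%, adding serum to 10% to each supernatant. Combine rounds 4–8, filter, and plate the washed cells from a 30%/65% Percoll interface. Next day, score only cytokeratin 7-positive cells lacking vimentin toward your purity target.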